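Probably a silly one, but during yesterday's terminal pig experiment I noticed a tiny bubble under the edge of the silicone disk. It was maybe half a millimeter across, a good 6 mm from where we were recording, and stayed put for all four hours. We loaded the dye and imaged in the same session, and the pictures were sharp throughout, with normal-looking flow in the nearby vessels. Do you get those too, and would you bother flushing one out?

Small bubbles at the edge are common under a disk like that, and I wouldn't have flushed this one. It was tiny, stationary and well outside your light path, and sharp images with normal flow for four hours are good evidence that it did no harm. Lifting the disk would have risked more, by disturbing the cortex or losing your field. Note it in the record and use the data as they are.

I'd only remove one if it were growing, drifting toward the imaging area or sitting over tissue you needed. In that case, run a little warm saline or artificial CSF under the edge through a blunt cannula and let it float out.

To get fewer next time, flood the surface and lower the disk from one side, like a coverslip. Warming the fluid beforehand also helps, since cold solution releases gas as it heats up.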